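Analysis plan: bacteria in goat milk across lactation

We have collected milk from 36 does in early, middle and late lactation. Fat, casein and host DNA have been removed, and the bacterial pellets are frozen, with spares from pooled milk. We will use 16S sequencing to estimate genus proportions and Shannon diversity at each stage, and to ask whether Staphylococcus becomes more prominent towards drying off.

Pellets will receive lysozyme plus mutanolysin (37 °C), then proteinase K (55 °C), for 30 minutes each, before bead-beating and column purification. In cow milk, even vigorous beating alone can understate Staphylococcus, Streptococcus and Shannon diversity without reducing amplicon yield.

Because extra force need not improve accuracy, we will try gentle and hard beating on a whole-cell mock community of staphylococci, streptococci, Gram-negatives and Corynebacterium, adopting whichever best reproduces its known composition.

Findings vary between laboratories and may not transfer to goats, so we will compare profiles from replicate spares extracted with and without digestion.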